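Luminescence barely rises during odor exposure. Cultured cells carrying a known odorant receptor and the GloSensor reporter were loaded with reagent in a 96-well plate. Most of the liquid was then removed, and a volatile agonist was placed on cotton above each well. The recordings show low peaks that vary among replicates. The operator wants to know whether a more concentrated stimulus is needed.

Vapor responses in this assay shrink when little medium covers the cells, despite the easier passage for odorant. Leaving 20 µL instead of 50 µL can forfeit well over half the signal, and uneven aspiration adds scatter. Correct this before raising the dose.

1. Prepare a fresh plate with a measured 50 µL of reagent-containing medium in each well. This is the most important change.
2. Keep the cotton clear of the liquid, let the plate settle in the reader for 20 minutes, and repeat the original stimulus.
3. Judge recovery by subtracting equally filled, unstimulated wells. Ratios to baseline can exaggerate responses in faint wells.
4. To locate the fault, pipette forskolin into low-volume and 50 µL wells at matching final concentrations. A weaker result at low volume implicates the cells or reporter, although it cannot distinguish drying or osmotic stress from substrate shortage.

Treat 50 µL as a starting point with limited support. Refine it in 10 µL increments on both sides, using at least three separate runs, and then keep the chosen volume fixed.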